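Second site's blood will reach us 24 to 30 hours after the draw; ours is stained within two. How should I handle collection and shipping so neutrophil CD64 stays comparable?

I'd collect into EDTA at both sites, ship at 2 to 8 °C, and hold your own samples cold so that everything is stained at 24 to 30 hours. Neutrophil CD64 is fairly stable over that period, but matching the handling stops any drift from becoming a site effect. If you already have two-hour data, keep that reading and add the delayed one as a bridge.

Give both sites the same 2 to 4 mL K2EDTA tubes. Have them filled fully, inverted eight to ten times and refrigerated within 30 minutes, unspun. Ship overnight in a qualified cold box with UN3373 packaging and a temperature logger, keeping tubes away from frozen packs. Record draw and staining times, and avoid Friday shipments.

Before enrolling, split blood from six to ten donors and stain at 2, 24, 30 and 48 hours, the last to cover courier delays. Include a few with high CD64, because healthy neutrophils sit near background and won't reveal signal loss. Set your limit beforehand, perhaps within 15 to 20% of fresh, with an absolute tolerance for low values.

On arrival, stain 50 to 100 µL of whole blood and then lyse, using one lot of titrated CD64-PE. Include a viability dye, because dying neutrophils bind antibody nonspecifically. Gate on CD15 or CD66b with side scatter, and use CD16 to exclude eosinophils and spot ageing cells, which lose it. Convert medians with PE calibration beads each run. Lymphocytes and monocytes provide negative and positive controls, but I wouldn't normalise to monocytes, since their CD64 also changes with inflammation.

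If the pilot shows drift, try Cyto-Chex or TransFix tubes at both sites, after checking your clone, since fixatives can alter staining. If you must match the two-hour protocol and the second site has bench staff, have them stain, lyse and fix with your reagents, then ship the cells cold and dark, and hold yours equally long before acquisition.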